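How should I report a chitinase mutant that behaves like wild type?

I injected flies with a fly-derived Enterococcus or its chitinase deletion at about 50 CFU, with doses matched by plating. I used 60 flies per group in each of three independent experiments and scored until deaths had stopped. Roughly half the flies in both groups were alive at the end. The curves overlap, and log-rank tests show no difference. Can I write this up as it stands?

Yes, you can. Overlapping curves deserve extra suspicion when wild type kills every animal. In that case, a slightly weakened mutant may still overwhelm the host, and you would reduce the dose until a few animals survived wild type before trusting the negative result.

About half of your wild-type group lived, however. The outcome was already in the balance, so a loss of killing ability had room to appear as later deaths or extra survivors. Empty injections don't explain those survivors either, since essentially every fly receives bacteria at a mean of 50 cells. Going lower is unlikely to help and would leave you fewer deaths to analyze.

Go ahead with the standard presentation. Show Kaplan–Meier curves, the plated doses, final survival, and the log-rank comparison with concurrent wild type. Add a hazard ratio with its confidence interval so readers can see how large an effect remains possible. Then state that deleting the gene had no detectable effect on survival after injection under these conditions. Infection by feeding remains a separate question.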